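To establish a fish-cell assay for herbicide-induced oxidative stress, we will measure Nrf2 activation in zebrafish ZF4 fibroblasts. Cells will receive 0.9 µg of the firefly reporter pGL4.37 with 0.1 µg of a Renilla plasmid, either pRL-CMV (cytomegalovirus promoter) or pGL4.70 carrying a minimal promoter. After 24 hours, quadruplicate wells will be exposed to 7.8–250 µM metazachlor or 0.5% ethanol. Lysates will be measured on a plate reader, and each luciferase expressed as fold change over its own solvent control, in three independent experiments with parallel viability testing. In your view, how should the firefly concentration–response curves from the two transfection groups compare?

Let's draw the two groups side by side. Both have the same cells, the same 0.9 µg of antioxidant response element reporter and the same total DNA. Metazachlor is an electrophilic chloroacetamide that can consume glutathione and activate Nrf2, so we expect it to induce firefly in both. Only the Renilla plasmid, a tenth of the DNA, differs.

Could that plasmid compete for expression machinery? CMV is much stronger than a minimal promoter, so it could lower the absolute firefly output. But we divide each firefly signal by the solvent control from the same transfection group. If competition took away, say, 30% of both basal and induced output, the fold change would be untouched. To separate the curves, it would have to affect induction selectively, for example by exhausting a coactivator that Nrf2 needs, or push the basal signal down to background. That is possible, but with the reporter in ninefold excess, a modest change in amplitude is more plausible than a different response.

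We should also ask whether metazachlor changes Renilla expression, since promoters can respond differently to stress and the minimal promoter may give a weak signal. That could distort firefly-to-Renilla ratios, but Renilla doesn't enter the firefly curves we are comparing. Toxicity does affect them and could flatten or reverse the rise towards 250 µM, which the parallel viability test should help us recognize.

We should therefore expect broadly similar firefly curves, with concentration-dependent induction beginning over about the same range, comparable fold changes, and possibly a plateau or decline where viability falls. Raw light output may differ between the groups. If large differences appear only after dividing by Renilla, we should look to the normalizer before inferring any difference in Nrf2 activation.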